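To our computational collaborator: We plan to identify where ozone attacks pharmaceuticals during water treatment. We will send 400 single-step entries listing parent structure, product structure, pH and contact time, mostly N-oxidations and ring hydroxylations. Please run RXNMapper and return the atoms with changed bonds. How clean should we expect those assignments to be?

Reply: Your products acquire atoms from a reactant that is not among the structures. Lacking the true source, mapping software may nominate a false one and invent the bond changes needed to move it.

With ozone left out, a drug's own oxygen might be nominated, making an intact group seem ozone-sensitive.

I suspect you would get many partly right assignments. On similarly unbalanced metabolite pairs, RXNMapper gives about three times as many as maximum common substructure (MCS) alignment, probably for this reason, and its exact rate is about half against two-thirds. LocalMapper ties MCS. That evidence is from one database and does not cover ozonation.

Please hand-label 140 random entries. I will start with MCS, compare both mappers, count exact, partial and neighbour-only matches separately, and look for original oxygens mapped into added groups.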